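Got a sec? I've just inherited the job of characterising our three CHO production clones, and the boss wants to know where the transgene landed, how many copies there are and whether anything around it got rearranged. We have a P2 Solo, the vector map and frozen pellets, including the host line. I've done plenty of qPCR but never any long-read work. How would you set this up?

I'd sequence each clone and the host to about 30×, allowing one PromethION flow cell each. Extract high molecular weight DNA from about five million cells, use the ligation kit and aim for a read N50 above 20 kb.

Map with minimap2 to the Chinese hamster PICRH assembly plus your vector as an extra contig. Reads spanning vector and genome locate the insertions, and vector depth relative to typical genomic depth estimates copy number, which you can check by qPCR. Run Sniffles2 and compare the flanks with the host in IGV, since CHO is already heavily rearranged. Also plot depth against the host for a few megabases around each insertion, as Sniffles can miss large deletions and gains. Beware that hamster-derived vector elements also map to their native loci.

Confirm junctions by PCR. Use ultra-long reads if a concatemer needs spanning, or Cas9 enrichment if you later screen many clones.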